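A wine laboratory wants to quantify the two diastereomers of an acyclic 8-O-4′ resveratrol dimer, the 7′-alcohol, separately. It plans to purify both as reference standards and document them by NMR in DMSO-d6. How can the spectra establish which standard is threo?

A vicinal coupling averages over conformations, so different configurations can share one value. In DMSO-d6, both standards give J(7′,8′) of about 6–7 Hz, possibly through freer bond rotation.

Their carbon environments still differ. Each measured shift also includes any referencing offset, which cancels between identically recorded and referenced spectra. Therefore calculate Δδ = δ(A) − δ(B) for standards A and B at C-7′ and C-8′, expecting magnitudes around 0.5–1 ppm. By precedent, two positive differences make A threo, and two negative ones make B threo. Adopt that assignment once acetone-d6 shows the threo coupling about 1 Hz larger.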